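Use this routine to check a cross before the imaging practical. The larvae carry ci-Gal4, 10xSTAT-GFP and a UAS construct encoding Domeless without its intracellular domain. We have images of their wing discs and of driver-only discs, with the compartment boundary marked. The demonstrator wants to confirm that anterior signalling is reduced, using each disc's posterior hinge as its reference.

This construct still binds Unpaired and so acts as a ligand trap. Posterior references mislead after stat92E or dome RNAi, when surplus ligand escapes and stimulates neighbouring cells. No comparable effect is expected here, so proceed as planned.

1. Subtract background and measure both hinge regions, where the reporter is normally strong.
2. Divide anterior by posterior intensity to cancel brightness differences between discs.
3. Compare with the driver-only ratio, since the halves naturally differ. A lower ratio confirms inhibition, even if some anterior signal remains.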